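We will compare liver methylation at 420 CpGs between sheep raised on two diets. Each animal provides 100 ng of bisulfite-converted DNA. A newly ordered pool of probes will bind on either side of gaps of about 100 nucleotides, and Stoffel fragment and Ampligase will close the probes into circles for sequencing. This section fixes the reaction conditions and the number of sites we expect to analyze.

We will start with 5–50 nM dNTPs and a 16-hour fill at 50 °C. Polymerase Km suggests using more, but correct circles compete with empty and chimeric products, and extra dNTP can reduce inserts. Because results differ between laboratories, we will first sequence full-panel pilots at 5, 50 and 500 nM, each at 50 and 53 °C. Among conditions with a high fraction of insert-containing reads, we will adopt whichever brings the most targets to 20 reads. Our diet comparison will assume that only about half of this unbalanced panel is usable.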